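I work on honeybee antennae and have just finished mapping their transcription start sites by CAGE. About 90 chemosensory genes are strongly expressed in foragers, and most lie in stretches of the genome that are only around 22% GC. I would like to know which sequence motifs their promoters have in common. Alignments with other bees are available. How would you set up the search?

Set up two otherwise identical searches, one modeling background on a few kilobases around your start sites and one on every honeybee promoter. The local model expects so much A and T that it can overlook genuine AT-rich motifs, which the broader model may recover. The broader one can lose motifs too, so combine their outputs.

Only then ask whether composition explains each hit. Trust most those that exceed dinucleotide-shuffled counts, concentrate near start sites compared with an equal adjacent window, and show more conservation among bees than other promoter positions, after adjusting for the number tested.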